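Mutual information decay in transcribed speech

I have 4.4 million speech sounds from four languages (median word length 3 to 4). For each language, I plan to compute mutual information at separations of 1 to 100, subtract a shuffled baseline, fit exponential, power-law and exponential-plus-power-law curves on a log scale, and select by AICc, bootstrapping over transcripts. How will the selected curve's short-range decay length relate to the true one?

I start with what the speaker is doing from moment to moment. Within a word, each sound strongly constrains the next. After three or four sounds a new word begins, and that constraint weakens sharply, leaving the gentler influence of syntax and topic. Transcription preserves this order, so I expect a steep fall over a few positions followed by a shallow tail.

My first concern is whether stopping at 100 decides which model wins. It could if the window ended before the tail emerged, or extended so far that noise dominated. But 100 sounds span roughly 25 to 33 words, well beyond the fast component. With around a million sounds per language and a few dozen categories, I roughly estimate a sampling bias of a thousandth of a bit, largely removed by shuffling, with scatter considerably smaller. Short-range information should be orders of magnitude above that. Moving the cutoff to 50 or 200 might shift the tail exponent, but is unlikely to remove the early bend.

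I also wonder whether logarithmic fitting lets the many tail points distort the fast component. A lone exponential would be stretched badly, but it would also fit badly and lose on AICc. In the composite, the power law handles the tail, leaving the first several separations to determine the exponential. The two terms overlap there, so some trade-off is inevitable, but a severalfold error would leave conspicuous residuals at the best-measured points.

I therefore expect the composite to be selected and its short-range decay length to approximate the true one, at roughly one to a few sounds, with no large systematic distortion. I would report it as the decay length of mutual information under that model, with the transcript bootstrap interval, remembering that the interval covers sampling variation and not the choice of functional form.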